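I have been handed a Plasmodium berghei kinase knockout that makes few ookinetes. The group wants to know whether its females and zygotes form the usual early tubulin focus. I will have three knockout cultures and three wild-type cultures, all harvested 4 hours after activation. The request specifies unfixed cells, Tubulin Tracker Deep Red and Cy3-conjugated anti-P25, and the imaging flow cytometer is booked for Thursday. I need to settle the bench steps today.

My first concern is whether a missing focus could just mean that the dye stayed outside. That is a real risk with intact 24-hour ookinetes, which barely stain and need a short lysophosphatidylcholine treatment before even some of them label. These cultures stop at 4 hours, however, when females and zygotes take up the probe directly. The requested stain is appropriate, and permeabilizing would only add handling.

I will proceed as follows.

1. I will supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
2. I will harvest the knockout and wild type side by side, keeping their timing matched.
3. I will incubate the cells in that buffer with Tubulin Tracker at 1:2000 and the P25 antibody for 45 minutes at room temperature.
4. I will transfer them into Dulbecco's PBS without calcium or magnesium, filter them through 40 µm mesh and acquire with identical settings.
5. I will select P25-positive events and then use circularity and aspect ratio to find round cells. Tubulin stays out of the gating so that cells without a focus still count.
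6. I will report the proportion with a discrete focus in each culture.

That gate includes unfertilized females as well as zygotes, so I must name it accordingly. Experience with this dye varies between labs, and the evidence on which stages stain is thin. I will therefore inspect the wild-type images for clear foci before interpreting the knockout.

If wild type stains well and the knockout lacks foci, I have a candidate phenotype to confirm by immunofluorescence on fixed cells. If both look alike, I will report no detectable difference in focus formation. Thursday's run can go ahead as requested.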